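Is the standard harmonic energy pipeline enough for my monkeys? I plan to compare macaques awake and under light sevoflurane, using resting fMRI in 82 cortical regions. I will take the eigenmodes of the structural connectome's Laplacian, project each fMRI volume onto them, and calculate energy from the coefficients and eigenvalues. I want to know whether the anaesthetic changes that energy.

Best answer: Yes. You would need extra runs if you were measuring principal gradient range by diffusion embedding of functional connectivity. In coarsely parcellated macaque cortex, the default normalized angle kernel with 10% of connections kept shows no significant narrowing under light sevoflurane, whereas a cosine kernel does.

Your modes come straight from the structural connectome, however. You never threshold a functional matrix or apply a similarity kernel, so neither choice enters your result. Compute energy for each scan as planned, and compare the states within animals.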